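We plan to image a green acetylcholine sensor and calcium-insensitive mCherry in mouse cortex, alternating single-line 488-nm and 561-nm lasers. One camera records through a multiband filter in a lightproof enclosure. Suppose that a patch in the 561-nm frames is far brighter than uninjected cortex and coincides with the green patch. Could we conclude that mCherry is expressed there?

Room light cannot explain the patch, because the enclosure excludes it.

The detector does admit two emitters, so one might be credited with the other's signal, much as broad background in a fecal NMR spectrum gets integrated as metabolite. For that to happen here, something must excite the green sensor during red frames. A phosphor-converted 565-nm LED can do so, since its secondary peak near 425 nm may leak through the excitation filter, and it therefore needs a 450-nm longpass.

This rig's 561-nm laser has no violet peak, and the green sensor barely absorbs at that line. No added longpass is needed. We can read the bright patch in the ordinary way, as mCherry expression.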